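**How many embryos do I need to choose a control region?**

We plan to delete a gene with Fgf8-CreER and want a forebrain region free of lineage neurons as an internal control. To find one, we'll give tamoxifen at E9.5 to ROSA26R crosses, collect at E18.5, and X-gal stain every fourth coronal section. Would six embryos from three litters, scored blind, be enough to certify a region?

**Best answer**

Before counting embryos, notice that your region qualifies by failing to show a label. An inherited label must be switched on in the ancestor and still be expressed in the descendant. Failure at either stage looks like true absence, and if the failure is systematic, every replicate repeats it.

Here the switch is a brief spell of CreER activity, and the display is lacZ expression. Six embryos could agree on a blank region that contains lineage neurons, and your control tissue might then include mutant cells.

A blank ROSA26R region doesn't establish that the lineage sends nothing there. Spend your first litters on recombination, since this reporter labels most adult forebrain neurons with suitable drivers. Remove any neomycin cassette from the driver and compare pulses on successive days. In the Fgf8 lineage, E9.5 can give far less cortical and olfactory bulb label than E8.5.

Then budget for a second cross. ROSA26R appears to miss some Fgf8-lineage neurons even at E18.5, for unknown reasons. Labs' results differ and the evidence is qualitative, so test it in your colony. Cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which labels neurons but not progenitors, and compare at E18.5 with matched tamoxifen and section levels. Drop any candidate region that either reporter labels, and put your replicates into those that stay blank with both.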